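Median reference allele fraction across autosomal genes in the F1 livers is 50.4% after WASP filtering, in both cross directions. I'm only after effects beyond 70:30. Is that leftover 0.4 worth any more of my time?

No, carry on with the analysis. A median of 50.4% is about what you'd hope for after WASP, and a bias that size moves a true 70:30 gene by only about a third of a percentage point. If you like, use 0.504 as the null in your beta-binomial test, though it will hardly change your calls.

Individual genes can still have mapping problems that the median hides, so glance at the hits you plan to follow up and check that their SNPs agree. Report the 50.4% in your methods as evidence that little overall bias remains.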